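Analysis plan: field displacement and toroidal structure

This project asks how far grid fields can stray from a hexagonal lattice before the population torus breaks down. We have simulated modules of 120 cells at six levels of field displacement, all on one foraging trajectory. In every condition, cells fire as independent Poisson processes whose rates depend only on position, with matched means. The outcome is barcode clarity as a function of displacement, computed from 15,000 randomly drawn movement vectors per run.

Random sampling will be used throughout. It becomes an unfair basis when Poisson cells are compared with recorded or rhythmically modulated cells, whose tori emerge at high activity and fade in random samples. Such comparisons require both selection rules and an oscillating control. Here every condition is non-oscillating Poisson, so random sampling suits them all. We will process the conditions identically, score H1 and H2 against shuffles, and plot the mean and spread over 20 runs per displacement level. Conclusions will apply to this model family.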